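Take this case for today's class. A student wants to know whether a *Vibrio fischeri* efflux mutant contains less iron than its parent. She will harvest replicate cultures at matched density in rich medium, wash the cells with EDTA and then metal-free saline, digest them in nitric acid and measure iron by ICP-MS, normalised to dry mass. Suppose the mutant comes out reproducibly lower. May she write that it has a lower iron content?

The usual shortcut with such mutants is to read iron status from one Fur-repressed gene, and its flaw is that a promoter can have more than one input. Remember *Vibrio cholerae* without its RND pumps. In rich medium, *hutA* goes up through the envelope stress regulator CpxR, while other Fur targets show no clear change. Anyone inferring starvation from that sort of signal needs several Fur targets, plus *cpxR* deletions in both parent and mutant.

Now look at what our student is putting into the instrument. It is an acid digest of washed cells, and the instrument measures the iron itself. No promoter stands between the metal and her number. Even if Cpx were active in her mutant, a lower amount of iron would still be a lower amount of iron. Her claim concerns total content, which is exactly what she measures.

So she needs no reporter panel and no extra strains. She should run her ordinary blanks and standards, compare the biological replicates, and report the lower value as lower total cellular iron.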